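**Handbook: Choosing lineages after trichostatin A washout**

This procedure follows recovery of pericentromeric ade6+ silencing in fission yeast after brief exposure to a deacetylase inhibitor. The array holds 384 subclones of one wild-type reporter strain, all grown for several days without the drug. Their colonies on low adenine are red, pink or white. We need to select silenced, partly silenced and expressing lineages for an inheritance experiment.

The usual approach is to sort by colour, which enriches poorly for partial defects in deletion libraries, possibly because unrelated deletions alter pigment. Growth without adenine works better there. These subclones share one genotype, so that concern does not apply.

1. Compare colonies with the untreated parent on the same plate, because age and medium affect shade.
2. Pick red, pink and white lineages, since colour here follows reporter state.
3. Replate them on low adenine and record colours and sectors, which reveal how stably each state is inherited.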